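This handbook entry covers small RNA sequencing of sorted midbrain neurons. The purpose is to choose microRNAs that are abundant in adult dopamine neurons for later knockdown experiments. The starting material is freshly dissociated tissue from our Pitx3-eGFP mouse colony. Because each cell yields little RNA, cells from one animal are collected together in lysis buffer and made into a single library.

Never assign a microRNA to dopamine neurons on GFP alone. The reporter includes Dat-low neurons, approximately half of which are non-dopaminergic. Adult isolation can lift Dat-low cells from about one in ten to more than one in two, so an abundant microRNA may belong to the wrong cells.

1. Write down the intended population. Selecting for high Dat (Slc6a3) captures classical dopamine neurons but sacrifices Th-positive, Dat-low subtypes, which limits your conclusions.

2. Establish a tissue baseline. Tally reporter, TH and Slc6a3 overlap through the midbrain of age-matched animals. Include the midline, because Dat-low cells are mostly medial.

3. Collect on two labels. After scatter, singlet and live nucleated cell gates, require GFP plus a Dat-Cre-driven red reporter. This is the decisive step, since the unwanted neurons pass quality gates but largely lack the red label.

4. Without the red reporter, run index sorting with single-cell mRNA sequencing first. Build per-animal sums from clusters co-expressing Th, Slc18a2 and Slc6a3, leaving Dat-low clusters separate. This will not measure mature microRNAs, but it shows whether GFP intensity distinguishes the groups. Gate on intensity only if it does. Otherwise, record the libraries as Pitx3-expressing neurons.

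5. Reserve intact cells from every sorting scheme and assess them individually, because pooled Th enrichment conceals mixtures. Count Th-negative cells expressing Nxph4 with Slc17a6, or Gad2 with Slc32a1. Do not reject Th-positive cells for sharing these markers.

6. Calculate relative recovery as [s/(1−s)]/[t/(1−t)], where s and t are a group's fractions in the sort and in tissue. Take abundances and any subtype weights from tissue, since the sort also reflects survival. After severe losses, nuclei are an option for companion mRNA profiling, with the same check, but they represent mature microRNAs poorly.

7. Repeat the comparison when age, enzyme or reporter changes. The rough proportions above have limited support and must not serve as correction factors.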